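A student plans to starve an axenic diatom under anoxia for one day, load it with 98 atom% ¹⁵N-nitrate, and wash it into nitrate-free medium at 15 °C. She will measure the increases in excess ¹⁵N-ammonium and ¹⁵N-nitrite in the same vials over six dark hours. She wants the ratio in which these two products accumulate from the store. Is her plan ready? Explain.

The label is being introduced into cells that may still contain the unlabeled compound. When that happens, labeled products represent only part of what the pool delivers. A diatom store prepared like this may be only about half ¹⁵N, and a yield calculated against total nitrate consumed would then be halved, leaving an apparent missing sink.

That error requires a labeled quantity to be compared with a total. This student is comparing two labeled quantities, drawn from one store in the same vials. If the store's labeled fraction is f, she measures f times the ammonium derived from it and f times the nitrite. Dilution may well occur, but f cancels on division.

The plan is ready, and needs no measurement of the store's enrichment. She should divide the increase in excess ¹⁵N-ammonium by that in excess ¹⁵N-nitrite for each vial, and report the ratio with its variation among vials.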